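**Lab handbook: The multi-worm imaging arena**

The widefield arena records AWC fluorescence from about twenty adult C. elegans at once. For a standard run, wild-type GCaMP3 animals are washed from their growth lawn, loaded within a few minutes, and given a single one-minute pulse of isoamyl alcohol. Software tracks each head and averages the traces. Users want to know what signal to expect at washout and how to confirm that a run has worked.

1. Expect a roughly flat average with that schedule. Recent feeding can shut off AWC's removal response, and averaging more worms will not restore a rise that is missing.
2. Add a wait on food-free agar to obtain the response. The required length is unsettled, so load separate batches after 0, 15, 30, 60 and 120 minutes and keep the shortest dependable wait. This also checks whether the effect holds here, as other labs' experience is mixed.
3. Time each batch from lawn to stimulus and keep that time constant. Minutes spent focusing count, so a delayed run could outperform a prompt one.
4. Include buffer-only runs at the same interval, because prolonged starvation can increase spontaneous transients. Compare individual peaks in (F − F₀)/F₀, using a fixed baseline and at least ten worms per condition.
5. After a flat run, load starved wild types that same session. A response from them confirms both indicator and delivery. Stronger odor is unlikely to help, since fed adults can stay flat even at 10⁻³.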